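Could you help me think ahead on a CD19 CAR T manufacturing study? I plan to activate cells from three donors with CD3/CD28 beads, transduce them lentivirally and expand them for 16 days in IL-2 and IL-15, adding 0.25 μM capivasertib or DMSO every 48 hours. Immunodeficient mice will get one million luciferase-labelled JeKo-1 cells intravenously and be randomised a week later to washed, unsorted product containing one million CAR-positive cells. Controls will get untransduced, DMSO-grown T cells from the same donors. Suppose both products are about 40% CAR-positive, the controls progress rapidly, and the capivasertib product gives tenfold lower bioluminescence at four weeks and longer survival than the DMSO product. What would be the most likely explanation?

I start with what capivasertib does during expansion. Bead stimulation and cytokines drive AKT signalling, which excludes FOXO1 from the nucleus and pushes T cells towards short-lived effectors. Partial inhibition should preserve more memory-like cells, with greater capacity to expand and persist after infusion.

Could the drug instead make the cells kill JeKo-1 without the CAR? The untransduced controls were grown in DMSO, so they don't strictly exclude that. However, both products contain about 2.5 million total T cells, with similar numbers of CAR-negative bystanders, and the same donors' untransduced cells fail to control the tumour. The drug would have to turn ineffective background or alloreactive killing into enough activity to cut burden tenfold. AKT inhibition tends to restrain immediate cytotoxic differentiation, so I find that unlikely. Capivasertib-grown untransduced cells would close the gap formally, but my interpretation doesn't hinge on them.

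I also wonder about drug carried into the mice, since lymphoma cells can depend on AKT. Even a millilitre of unwashed medium would hold only about 0.1 micrograms, and washing removes most of that. It could not plausibly suppress a tumour for weeks.

My likeliest explanation is therefore that capivasertib produced fitter, less differentiated CAR T cells that expand and persist better, giving more durable CD19-directed control at the same CAR-positive dose. I would expect more CCR7-positive, CD62L-positive cells in the product and more CAR T cells in blood or marrow later. Those measurements would support the mechanism, which bioluminescence and survival alone don't establish.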